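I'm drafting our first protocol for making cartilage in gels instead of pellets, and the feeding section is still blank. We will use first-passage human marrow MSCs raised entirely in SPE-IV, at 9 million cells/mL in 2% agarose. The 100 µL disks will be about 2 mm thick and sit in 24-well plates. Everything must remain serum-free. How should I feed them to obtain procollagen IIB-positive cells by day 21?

You may hear warnings about starved centres, but small disks of that thickness are ordinary for cartilage culture.

The step to think about is the move from crowded cells to solitary ones with no serum to fall back on. Defined recipes cover what cells lack in one setting, and a new setting can uncover further needs. Lost contact with neighbours or matrix may be the reason, though that is unproven.

If you simply copied a pellet recipe, your MSCs could be dying by day 10, leaving little to analyse. The fact that chondrocytes live in agarose on the same recipe makes this easy to miss.

For these MSCs, keep 5% SPE-IV in the induction medium for all 21 days. It supports survival without blocking conversion. Add it to high-glucose DMEM with 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Replace the medium on each of the first three days, then every two to four days. Regard 5% as provisional, and check it near day 10 by live/dead staining of undigested disks fed with and without SPE-IV.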